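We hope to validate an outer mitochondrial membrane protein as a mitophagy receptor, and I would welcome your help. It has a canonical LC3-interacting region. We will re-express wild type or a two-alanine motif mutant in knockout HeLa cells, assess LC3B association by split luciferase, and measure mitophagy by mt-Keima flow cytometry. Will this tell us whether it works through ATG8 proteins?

Widen the binding test first. In human cells, the equivalent mutant of overexpressed LMX1B looks defective with LC3B, although its activity and binding to four other paralogs barely change. Its motif is atypical, so your canonical one may behave differently. To find out, also delete positions −1 through +8, numbering from the aromatic residue as 0. Measure wild type and both mutants against all six ATG8 paralogs at matched expression. Take the alanine mutant to flow cytometry if every wild-type interaction falls steeply. Otherwise use the deletion if it passes, or seek another site.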